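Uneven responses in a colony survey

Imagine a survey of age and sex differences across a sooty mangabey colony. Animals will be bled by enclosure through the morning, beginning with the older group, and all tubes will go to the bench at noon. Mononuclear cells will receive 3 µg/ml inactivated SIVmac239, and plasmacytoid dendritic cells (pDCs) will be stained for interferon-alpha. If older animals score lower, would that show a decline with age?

Suspect waiting time first, because the oldest animals' blood will sit longest. A few hours between draw and stimulation appears to depress mangabey pDC responses considerably. That has not been rigorously tested, but here it could imitate aging.

Send tubes to the bench in small batches, mix ages and sexes within sessions, and log each interval from draw to stimulation. Add brefeldin A at 10 µg/ml 2 hours after the virus, then stain at 18 hours beside unstimulated cells. Interferon-alpha mRNA is already strongly induced at 2 hours and then declines, and later blocks seem, on similarly slim evidence, to detect fewer responders. Expect roughly 40% of pDCs to stain.

To investigate low values, split fresh draws from several young and old animals. Process one portion immediately and the other after 4 hours, blocking each at 2, 4 or 8 hours. Keep the early block if it improves fresh-cell signal without adding background. If only the wait matters, concentrate on speed. Report an age effect only if it survives prompt, matched handling at the best block time.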